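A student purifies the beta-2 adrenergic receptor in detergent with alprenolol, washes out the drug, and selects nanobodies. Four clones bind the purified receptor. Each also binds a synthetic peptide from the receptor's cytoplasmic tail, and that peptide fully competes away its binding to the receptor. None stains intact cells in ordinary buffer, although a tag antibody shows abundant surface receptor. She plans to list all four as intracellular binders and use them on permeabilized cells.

**When can a negative cell stain hide an extracellular binder?**

A clone selected on detergent-purified receptor may bind outside only when a particular drug, often the purification ligand, occupies the pocket. Unmapped clones therefore need staining with and without ligands.

**Does that concern apply here?**

It does not. Peptide binding and competition place all four epitopes on the cytoplasmic tail, which no ligand can expose on intact cells.

**What should she do next?**

She should record them as intracellular and stain permeabilized cells as planned, with the usual receptor-negative controls.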